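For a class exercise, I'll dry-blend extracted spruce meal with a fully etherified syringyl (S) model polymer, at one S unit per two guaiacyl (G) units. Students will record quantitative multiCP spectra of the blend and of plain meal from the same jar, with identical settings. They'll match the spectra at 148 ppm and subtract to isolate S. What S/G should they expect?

Whenever a template stands in for part of a sample, I ask where it came from, because one drawn from different material can impose the wrong features. Vessel-tracing software trained on eye and chick membrane photographs, for instance, can invent branches in skin images, possibly because the vessels look unfamiliar.

With hardwoods, subtracting softwood can roughly halve S/G, probably because its 153 ppm shoulder exceeds that of hardwood G and so cancels real S. Reports are mixed, and people studying hardwoods should check with constrained peak fitting and HSQC.

But that requires the template's G to differ from the sample's, and yours come out of one jar. The shoulder that your students remove is exactly the shoulder that the spruce contributes, leaving the polymer's signal intact. Have them subtract as planned, and expect about 0.5, within weighing and integration error.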